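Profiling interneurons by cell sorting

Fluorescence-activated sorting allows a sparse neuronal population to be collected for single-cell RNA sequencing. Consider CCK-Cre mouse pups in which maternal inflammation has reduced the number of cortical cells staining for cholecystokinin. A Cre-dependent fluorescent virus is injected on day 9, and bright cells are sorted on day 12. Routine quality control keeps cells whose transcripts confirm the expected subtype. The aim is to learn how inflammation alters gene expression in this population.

An analysis filtered this way can understate the response, because it selects the cells that kept their identity. A neuron that recently lost detectable cholecystokinin transcript and peptide may still hold Cre protein. It can therefore activate the virus and enter the sorted sample, even in a mouse with no reporter allele.

Establish which cells are within reach before sorting. In day 9 sections from exposed and control pups, pair a Cre antibody with detection of the peptide and, separately, the transcript. Compute marker-negative, Cre-positive cells as a proportion of all Cre-positive cells per animal. An increase with unchanged Cre totals indicates that silenced cells remain accessible. Sequencing cannot replace this stain, since it misses scarce transcripts and does not measure Cre protein.

Deliver a fast vector, such as herpes simplex, at the verified age. Retain every healthy fluorescent cell, and assign subtype and transmitter phenotype afterward. Injected Cre-negative animals provide the estimate of leak.

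Support for retention is limited to young mice, and its duration is unknown. Where staining shows that Cre has disappeared, earlier injection or permanent lineage labeling is required.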